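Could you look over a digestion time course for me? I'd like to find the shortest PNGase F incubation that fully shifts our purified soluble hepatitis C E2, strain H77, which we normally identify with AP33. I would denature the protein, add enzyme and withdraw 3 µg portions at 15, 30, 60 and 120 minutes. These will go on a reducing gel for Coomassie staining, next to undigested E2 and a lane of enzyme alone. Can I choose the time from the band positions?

Yes, you can. The trouble with this protein arises on AP33 Western blots, where the PNGase F-treated lane comes up empty although the antibody needs no glycan. You are staining the gel itself, so neither antibody binding nor transfer enters into your result, and the digested E2 will be visible.

Set up one reaction so that every time point has the same ratio of enzyme to protein. Stop each portion promptly by heating it in reducing sample buffer, and run them all on one gel. Load as much PNGase F in your enzyme lane as each time point contains.

Expect the broad band around 65 kDa to give way to one around 35 kDa, perhaps with intermediates early on. The enzyme migrates in that lower region too, and your control lane will show how much of the stain it accounts for. Judge completion by the disappearance of the starting band and intermediates, together with a product that stops changing.

Run it as you propose, and adopt the earliest time that meets those conditions.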